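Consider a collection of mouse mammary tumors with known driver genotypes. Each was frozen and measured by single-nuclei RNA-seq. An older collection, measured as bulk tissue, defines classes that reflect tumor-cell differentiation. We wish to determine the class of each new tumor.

Let x(c) be the relative expression profile of cell type c. Bulk tissue gives B = Σ w(c)x(c), where w is the share of tissue RNA. Ignoring platform effects, pooled nuclei give P = Σ v(c)x(c), where v is the share of recovered nuclear counts.

Since v depends on the piece sampled, nuclear recovery and nuclear RNA content, it need not equal w. Writing t for neoplastic cells, we obtain

P − B = Σ [v(c) − w(c)][x(c) − x(t)].

Every overrepresented normal population therefore pulls P toward itself. We do not know w, but if class identity resides in x(t), we can estimate that term directly.

Accordingly, identify neoplastic nuclei through markers and inferred copy number, and sum only their raw counts. Quantile-normalize to the reference's log distribution, subtract each gene's mean residual from genotype expectation, center the clustering genes consistently, and classify by neighbors in the fixed reference embedding.

The argument fails for classes defined chiefly by normal cells. Practical results are also mixed, so compare both sums against bulk RNA from some of the same mouse tumors.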